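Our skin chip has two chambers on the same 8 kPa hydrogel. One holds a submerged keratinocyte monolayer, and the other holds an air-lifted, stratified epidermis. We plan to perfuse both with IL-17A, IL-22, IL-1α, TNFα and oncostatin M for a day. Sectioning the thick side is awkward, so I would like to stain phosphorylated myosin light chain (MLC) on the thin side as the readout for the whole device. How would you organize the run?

You will need to section the thick side, since the chambers may respond in opposite directions. Expect phospho-MLC to climb in the monolayer and drop in the epidermis by 24 hours. Sharing a gel does not make them equivalent, as the monolayer rise persists from about 0.5 to 50 kPa. One possible explanation is that inflammation enlarges the matrix adhesions used by flat cells while weakening the cell contacts used by upper layers.

Begin with unstimulated chips and locate both forms of the protein. Look for the Ser19 form in basal cytoplasm and the Thr18/Ser19 form along spinous and granular cell edges. After treatment, both should fade and the edge staining should become patchy.

Next, perfuse each cytokine at 10 ng/mL alongside vehicle chips. Subtract background from mean intensity and divide each treated chamber by the same chamber type on a vehicle chip. Assess the whole epidermis before individual layers and edge continuity. Collect effluent separately if you can. Induced IL-8 from the tissue, together with a brighter monolayer, argues against failed delivery when sections look dim.

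Stain neighboring sections for E-cadherin, β-catenin and keratin 10, and keep some chips until 48 hours, when junctional protein loss is clearer. RNA may show no junctional change. For YAP, take nuclear over adjacent cytoplasmic mean intensity after background correction. Both chambers should show weakened junctions and more nuclear YAP, but that agreement cannot validate the thin side as a myosin reporter.

To probe mechanism, compare 20 μM KD025 with blebbistatin and Y-27632, including each drug alone. KD025 can preserve junctions and limit nuclear YAP without appreciably shifting tissue diphosphorylated MLC, although off-target action is possible. The other two themselves disrupt monolayer junctions.

Finally, repeat on independently seeded chips to establish direction and size. Evidence for the reversal is limited and comes from staining, which does not measure tension.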